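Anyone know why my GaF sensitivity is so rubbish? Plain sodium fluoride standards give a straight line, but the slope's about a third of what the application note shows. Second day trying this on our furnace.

My best bet is too little gallium surviving to meet the fluoride, which can give a straight but shallow calibration. I'd check these in order, using one mid-range standard:

1. Gallium supply. You need a huge excess, typically 60 to a few hundred micrograms per firing, from a solution of around 5 to 10 g/L. An ordinary 1 g/L standard is too weak. Use the nitrate, since chloride suppresses GaF. If doubling the dose raises the signal, you were short.

2. Tube coating and modifiers. Bare or worn graphite gives poor sensitivity, so try a freshly zirconium-coated platform tube. The usual procedure pretreats Pd/Zr and gallium at about 1100 °C before the sample goes in. Check that step, and include sodium acetate if your note uses it.

3. Temperatures. Start near 550 °C pyrolysis and 1300 °C vaporization with fast heating. If dropping pyrolysis by 100 °C helps, you were losing fluoride early. Furnaces differ, so scan vaporization from 1000 to 1600 °C and work just above the signal maximum. Extra heat costs signal and increases interference in real samples.

4. Acidified standards. These lose HF during drying, so make them in plain water, in plastic.

Before changing anything, make sure you match the note's injection volume, pixel count and choice of height or area, since these alone can explain a factor of three. If nothing helps, watch an injection for missed delivery or spattering, then send the manufacturer your program and peak profiles.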